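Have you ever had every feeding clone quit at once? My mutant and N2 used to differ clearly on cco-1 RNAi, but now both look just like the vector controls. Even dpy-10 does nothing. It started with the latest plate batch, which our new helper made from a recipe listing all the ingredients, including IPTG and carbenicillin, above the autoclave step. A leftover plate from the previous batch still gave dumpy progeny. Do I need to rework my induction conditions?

No, leave your induction conditions alone. When every clone fails together, the plates are the first suspect, and yours were very likely autoclaved with the IPTG and carbenicillin already in. That degrades carbenicillin, removing plasmid selection, and may compromise the IPTG too. The old plate giving dumpy progeny shows that your worms and the dpy-10 clone still work.

Ask your helper when those went in, and check the stocks and amounts in case something was omitted or miscalculated. Then pour a new batch, cooling the agar to about 55°C before adding filter-sterilised IPTG and carbenicillin at your usual concentrations, typically 1 mM and 25 µg/ml. Store the plates dark at 4°C and use them within a few weeks.

Seed with fresh cultures grown under selection, avoiding bacteria from the bad plates, which may have lost the plasmid. Test dpy-10 before restarting cco-1, alongside an old plate if any remain. If only the new batch fails, make fresh IPTG and antibiotic stocks. If both fail, restreak the clones from the freezer.

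Discard the suspect batch and exclude the experiments run on it, including anyone else's. Finally, rewrite the recipe with a separate "add after autoclaving" section, which should also cover the cholesterol, calcium, magnesium and phosphate buffer. Your helper seems to have followed it exactly as written.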